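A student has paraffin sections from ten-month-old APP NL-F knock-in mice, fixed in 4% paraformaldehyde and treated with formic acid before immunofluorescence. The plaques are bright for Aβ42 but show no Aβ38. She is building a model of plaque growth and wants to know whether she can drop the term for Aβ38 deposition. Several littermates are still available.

Fix a littermate's hemispheres separately for one day, one in Bouin's fluid and one in paraformaldehyde, then stain and image them identically. Repeat in a few animals.

**1. Why do this before modelling?**
Paraformaldehyde followed by formic acid can leave Aβ38 undetectable in these mice, whereas Bouin's can reveal it.

**2. Doesn't bright Aβ42 validate the preparation?**
No. Aβ42 changes little with fixative, so it hides the problem.

**3. Can she drop the term?**
Not yet. The evidence is only qualitative, but if Aβ38 appears after Bouin's, her zero was an artefact.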